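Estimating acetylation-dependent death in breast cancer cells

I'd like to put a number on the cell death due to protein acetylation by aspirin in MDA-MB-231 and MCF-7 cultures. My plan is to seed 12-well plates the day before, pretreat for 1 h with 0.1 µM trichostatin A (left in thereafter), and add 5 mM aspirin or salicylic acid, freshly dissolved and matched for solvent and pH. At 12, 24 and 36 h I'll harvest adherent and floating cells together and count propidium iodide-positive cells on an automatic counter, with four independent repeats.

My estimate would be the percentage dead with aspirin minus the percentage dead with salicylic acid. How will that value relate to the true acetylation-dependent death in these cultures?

The difference should approximate the death caused by aspirin's acetylating activity, since salicylic acid supplies the rest of the molecule without the acetyl group. Trichostatin A and 5 mM salicylate may each kill some cells, which could mislead you if that death differed greatly between arms or left few survivors. However, both arms receive the same trichostatin A, aspirin releases salicylate as it hydrolyses, and these doses are unlikely to kill most cells within 36 h. Their toxicity therefore largely subtracts out, and collecting floating cells keeps detached dead cells in the count. Your value is a reasonable estimate of aspirin's acetylation-dependent killing with trichostatin A present.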